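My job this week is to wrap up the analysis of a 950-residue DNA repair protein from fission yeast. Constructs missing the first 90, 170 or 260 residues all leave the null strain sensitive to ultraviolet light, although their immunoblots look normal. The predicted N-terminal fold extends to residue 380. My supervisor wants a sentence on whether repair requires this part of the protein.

I need to delete the entire fold and test what remains. I will try starts near 380, 390 and 400, comparing survival with wild type and the null at a dose that reveals weak rescue. Every existing construct retains a broken portion of the fold, which could inactivate the protein without lowering its abundance. A longer deletion might therefore work where these failed. Reproducible rescue would make the region dispensable in this assay, with any reduction reported. Until then, my sentence is that these truncations are inactive and the requirement remains open.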